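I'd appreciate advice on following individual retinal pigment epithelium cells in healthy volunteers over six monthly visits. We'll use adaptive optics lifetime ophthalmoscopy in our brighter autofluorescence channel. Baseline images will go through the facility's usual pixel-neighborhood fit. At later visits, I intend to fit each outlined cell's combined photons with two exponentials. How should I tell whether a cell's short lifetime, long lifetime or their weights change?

In this tissue, one cell's fitted components repeat poorly, even with all its photons pooled. Its mean lifetime repeats moderately, and its phasor coordinates very well. Monthly component traces could therefore be mostly noise. Whole-cell fits also give consistently longer mean lifetimes than neighborhood fits, even when both fit well, so your plan could show a rise after baseline in an unchanged eye.

1. Obtain the raw baseline histograms and process every visit identically. This applies to phasors too, which move slightly with pooling. Aim for similar photon counts and keep the software settings fixed, as counts and algorithm can both affect the offset.

2. Run a pilot, since not every lab gets the same results. Put a few recordings through both analyses to size the offset. Then separate forward from backward scans and compare each cell's phasors and fitted values between the halves. Do this even if lifetime shows no relation to brightness within an image.

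3. Register the visits and match the cells. Discard partial cells, remove a one-pixel border from each mask and sum the raw histograms inside.

4. From each summed histogram I(t), calculate g = ΣI(t)cos(ωt)/ΣI(t) and s = ΣI(t)sin(ωt)/ΣI(t), where ω is 2π times the laser repetition frequency. Correct for the instrument response at every visit. Judge monthly movement against the scatter between scan halves, allowing for additional variation between sessions.

5. Fit two exponentials by maximum likelihood to cells with at least 300 photons. Average the component lifetimes and weights over each image, where they repeat well.

Unless the pilot shows that your single-cell fits are also repeatable, make each cell's path in g and s the primary outcome, and follow the components as image averages across the six visits.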